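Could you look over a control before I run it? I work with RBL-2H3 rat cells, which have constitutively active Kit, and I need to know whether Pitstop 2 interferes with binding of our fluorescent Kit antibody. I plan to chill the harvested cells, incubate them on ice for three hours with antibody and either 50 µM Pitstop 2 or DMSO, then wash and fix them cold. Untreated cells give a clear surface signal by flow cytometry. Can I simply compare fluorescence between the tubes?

Yes, the direct comparison is appropriate.

Three hours of Pitstop 2 would concern me at 37 °C. In warm cells, shutting the clathrin pathway can redirect active Kit into raft-dependent uptake and degradation, so a dimmer signal might mean less receptor. There you would combine 50 µM Pitstop 2 with 1 µg/mL filipin and confirm both surface staining and an undiminished mature Kit band. Findings on that vary by laboratory, so check it in your cells if you later do warm incubations.

Your cells, however, are on ice from before drug addition until fixation. Cold effectively halts both uptake routes and delivery to lysosomes. You need neither filipin nor a degradation blot for this control.

1. Harvest one batch of cells gently, avoiding proteases that might cut the epitope. Chill the cells, buffers and centrifuge.
2. Dispense equal cell numbers into replicate tubes on ice.
3. Add Pitstop 2 or the matching volume of DMSO. Use the buffer intended for your later assay, since serum can sequester the drug.
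4. Add antibody at your usual working concentration. For each treatment, include an isotype control and a tube without antibody to reveal background fluorescence.
5. Incubate for three hours on ice in the dark.
6. Wash twice in cold PBS, apply a fixable viability dye on ice, and wash again.
7. Fix in cold 4% paraformaldehyde for 20 minutes, then wash.
8. Acquire all tubes with identical settings, gating on single cells that excluded the dye.
9. Subtract the matching background from each median fluorescence, and divide the Pitstop 2 value by the DMSO value.
10. Repeat with independently grown cultures.

A ratio close to one, within your replicate variation, indicates no detectable interference. A consistently lower ratio means that the compound reduces antibody binding or fluorescence under these conditions.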